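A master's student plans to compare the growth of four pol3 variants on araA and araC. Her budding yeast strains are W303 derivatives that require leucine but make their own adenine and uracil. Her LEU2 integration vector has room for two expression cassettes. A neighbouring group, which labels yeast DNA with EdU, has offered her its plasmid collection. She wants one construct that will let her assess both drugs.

**1. Which two genes should she choose, and why?**

She should choose human ADK and human DCK, encoding adenosine kinase and deoxycytidine kinase. Initial phosphorylation is the chief barrier to both drugs. Substrate preferences point to ADK for araA and DCK for araC, although the need for each has not been tested singly.

**2. Why not copy her neighbours' transporter-plus-kinase arrangement?**

Yeast imports enough of these drugs unaided on defined medium lacking thiamine, adenine, uracil and leucine, which she should use. A transporter would displace a useful kinase. DCK alone acts relatively poorly on araA, and the native adenosine kinase does not fill the gap.

**3. How can she tell that the assay works?**

She should try doses around 10–20 μM, spotting threefold dilutions and watching them for five days. She then adjusts each dose until an engineered Pol δ proofreading mutant is inhibited while the engineered parent and a kinase-free control grow. Before ranking variants, she should blot for both enzymes, since uneven expression could explain uneven growth.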